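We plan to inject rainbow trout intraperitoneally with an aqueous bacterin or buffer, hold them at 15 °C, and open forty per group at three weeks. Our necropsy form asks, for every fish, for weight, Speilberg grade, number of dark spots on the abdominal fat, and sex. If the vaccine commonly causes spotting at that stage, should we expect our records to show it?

Most people would worry that injection itself leaves pigment, but your buffer group accounts for that.

A subtler question is whether the finding must be accompanied by something else before anyone writes it down, because such records omit every case that occurs alone. Rats with spinal injuries, for instance, can score zero on a rotating rod despite being able to walk, since the test also requires them to try. The Speilberg scale has a similar catch. It mainly grades adhesions and mentions pigment only at grades 5–6, so it overlooks trout that develop spots without adhesions after plain bacterin.

Your form, however, takes a spot count from every fish. A trout with three spots and no adhesions is entered as having three spots. So yes, common vaccine-induced spotting should appear as an excess over buffer, even if Speilberg grades stay low. Use the form as it stands and compare the counts.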